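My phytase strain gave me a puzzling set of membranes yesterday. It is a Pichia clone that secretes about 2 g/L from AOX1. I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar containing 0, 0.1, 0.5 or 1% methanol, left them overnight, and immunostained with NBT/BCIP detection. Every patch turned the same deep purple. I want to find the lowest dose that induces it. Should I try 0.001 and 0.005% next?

Skip the lower doses, add an empty-vector control, and measure the dose response in diluted supernatants. Your zero plate is already fully dark, so doses just above zero cannot give you contrast. A strong secretor can behave this way with a normally regulated promoter. Probably, leaving glycerol allows a little expression, and overnight accumulation is enough to saturate the stain.

First repeat the 0 and 1% plates with the empty-vector strain beside your clone. Put the zero plate in a separate, methanol-free incubator, wash the cells off thoroughly, and develop both membranes equally. If the empty-vector patch also stains, look for cellular phosphatase or nonspecific antibody binding. If it stays pale, your clone's signal is most likely phytase. This repeat matters because the effect is sparsely documented and vapor has not been excluded as a cause.

Then induce density-matched cultures across your methanol range and run serial dilutions of their supernatants on a Western blot. Compare only bands that fade with dilution. Your dark patches do not predict the uninduced yield in liquid.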